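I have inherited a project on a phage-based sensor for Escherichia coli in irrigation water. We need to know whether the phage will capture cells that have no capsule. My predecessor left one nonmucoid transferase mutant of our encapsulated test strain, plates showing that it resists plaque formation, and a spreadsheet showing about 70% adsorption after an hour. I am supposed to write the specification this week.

I cannot yet promise capture without capsule. A nonmucoid mutant may still carry long polysaccharide chains, and a different knockout might bind almost nothing. I will obtain a second capsule mutant, match densities, and measure both against cell-free controls at 10 and 60 minutes. Extracts from equal numbers of parent and mutant cells will go on SDS-PAGE with alcian blue. If capture tracks long chains, I will suspect them first. Published experience is mixed, so our strain needs its own check. Meanwhile, the specification will say that residual capsule has not been excluded.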